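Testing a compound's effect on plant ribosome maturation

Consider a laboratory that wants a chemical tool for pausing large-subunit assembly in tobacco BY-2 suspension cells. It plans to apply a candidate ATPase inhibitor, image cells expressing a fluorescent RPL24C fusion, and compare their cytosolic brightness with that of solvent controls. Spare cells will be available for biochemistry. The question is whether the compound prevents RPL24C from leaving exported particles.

A retained protein seems the natural thing to watch, but its fusion must first be shown to respond. In Arabidopsis root meristems, RPL24C-YFP is normally about equally bright in cytosol and nucleolus. Knocking out its proposed release machinery, the OPNR complex, makes the cytosol dimmer, although native RPL24C becomes enriched in cytosolic 60S fractions from knockout callus. Retention may be obscured by the strong starting signal. Alternatively, the tag may hamper recycling, as it occupies the tail that the complex is predicted to grip. Neither account is proven, and the behavior is something to check for in tobacco, where it could cause an active compound to be rejected.

First, test the reporter independently of the compound. Image a verified, induced knockout of the complex beside mock-treated cells, using identical settings. Retain the fusion if it is mainly nuclear at first and increases in the cytosol. Failure disqualifies it without revealing the cause.

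Second, if it fails, put YFP-NOG1-1 or BUD20-YFP through the same test. Both gain cytosolic signal in Arabidopsis knockout roots, with differing patterns, three days after five-day-old seedlings receive 5 µM β-estradiol. Suspension cells may need different timing. These readouts are indirect, and NOG1-1's dependence on prior RPL24C release is inferred from yeast.

Third, apply the compound to several cultures carrying a responsive reporter. Subtract background and judge the cytosolic increase against variation among solvent controls.

Fourth, examine the native protein. The Arabidopsis procedure offers a starting point: extract callus without detergent six days after induction, separate it on 15% to 60% sucrose, analyze the 60S fractions by mass spectrometry, and normalize intensities to total signal. Adapt the harvest time to the treatment and look for increased RPL24C, NOG1-1 and BUD20. Enrichment demonstrates co-sedimentation and does not measure release directly.

Advance the compound when a validated reporter and the fractions both indicate retention, even if the RPL24C fusion dims.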